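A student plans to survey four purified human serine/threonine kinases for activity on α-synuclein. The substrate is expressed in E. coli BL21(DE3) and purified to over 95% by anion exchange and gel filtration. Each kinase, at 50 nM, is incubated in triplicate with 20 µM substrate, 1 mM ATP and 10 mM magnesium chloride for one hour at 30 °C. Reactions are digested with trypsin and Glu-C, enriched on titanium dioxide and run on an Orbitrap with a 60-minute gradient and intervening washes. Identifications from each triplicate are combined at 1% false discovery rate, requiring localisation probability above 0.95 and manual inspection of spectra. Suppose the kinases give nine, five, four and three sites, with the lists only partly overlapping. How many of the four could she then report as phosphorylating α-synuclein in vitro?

Your identifications should be sound. A 1% false discovery rate, strict localisation and manual inspection make wholesale misassignment unlikely, and uncertainty between neighbouring threonines would change a site rather than a kinase's verdict. Washes make carryover a weak explanation, and kinase autophosphorylation gives peptides of different sequence. The conditions are generous, but that is acceptable for a claim limited to activity in vitro.

What the spectra cannot tell you is when the phosphate arrived. Every sample contains a kinase, so everything depends on the substrate giving no sites without one. Bacterial α-synuclein is normally treated as unphosphorylated, and in bulk that is reasonable. But E. coli has protein kinases, and 95% purity excludes neither trace modification nor a trace enzyme that acts once ATP is added. Assuming a 50 µL reaction, you have a nanomole of substrate, so just 0.01% occupancy supplies 100 femtomoles of phosphopeptide, readily detectable after titanium dioxide enrichment.

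Don't the differing lists show that each kinase is doing something of its own? They might, but peptides near the detection limit are picked inconsistently between runs, and combining triplicates keeps every sporadic hit while hiding whether it repeated. A shared background could therefore also give partly overlapping lists. Nine sites is suggestive, but a count says nothing about abundance, and three could represent either real activity or none.

So she could report none of the four yet. I am confident of that, although background is only a risk and all four may prove active. Have her run the same substrate batch with ATP and magnesium but no kinase, in triplicate through the whole workflow, and compare phosphopeptide intensities run by run. She can then report each kinase that reproducibly raises at least one site well above that blank.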